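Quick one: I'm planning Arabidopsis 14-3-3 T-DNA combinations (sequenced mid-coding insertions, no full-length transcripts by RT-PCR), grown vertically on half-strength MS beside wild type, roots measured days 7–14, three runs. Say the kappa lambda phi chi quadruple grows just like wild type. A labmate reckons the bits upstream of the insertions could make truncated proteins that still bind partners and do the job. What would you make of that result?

If normal growth were misleading here, the step invisible to the controls would be expression upstream of the insertions. RT-PCR showing no full-length transcript does not exclude a shorter message, and such messages are common in T-DNA lines. The question is whether their products could work.

A 14-3-3 monomer is a single fold of nine helices. The N-terminal helices mediate dimerisation, but the phosphopeptide-binding groove is built from helices three, five, seven and nine. A mid-coding interruption removes at least the C-terminal wall of that groove, leaving no independent client-binding domain. To conceal a phenotype, such a fragment would have to accumulate and bind clients well enough to replace the intact protein, which is very unlikely. Any residual dimerisation would more plausibly interfere with the remaining isoforms than restore normal growth.

The more realistic way to go wrong is to conclude that these proteins have no role in roots. Arabidopsis has about thirteen expressed 14-3-3 genes, and the quadruple retains several related isoforms, including omega, a close relative of phi and chi. These intact proteins are much better candidates for doing the job than the fragments, although normal growth alone does not demonstrate compensation.

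The result should be taken at face value: kappa, lambda, phi and chi are together dispensable for primary root growth on half-strength MS over days 7–14, within the precision of the assay. The insertions can reasonably be treated as loss-of-function alleles, and that conclusion needs no search for truncated proteins.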